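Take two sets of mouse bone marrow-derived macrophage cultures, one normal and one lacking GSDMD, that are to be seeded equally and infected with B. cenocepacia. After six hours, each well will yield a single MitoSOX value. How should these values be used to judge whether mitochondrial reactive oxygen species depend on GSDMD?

A whole-well value combines how many cells contribute with how brightly each fluoresces. Here wild type lyses more, so equal values need not mean equal signal per cell. It follows that the genotypes should also be compared with lysis matched.

Prepare parallel cultures with and without 5 mM glycine, present continuously from an hour before infection, and include uninfected controls. Verify that lactate dehydrogenase release matches under glycine, then read MitoSOX. Expect wild type to read higher only with protection. Show both results, and conclude that the signal depends on GSDMD under glycine.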